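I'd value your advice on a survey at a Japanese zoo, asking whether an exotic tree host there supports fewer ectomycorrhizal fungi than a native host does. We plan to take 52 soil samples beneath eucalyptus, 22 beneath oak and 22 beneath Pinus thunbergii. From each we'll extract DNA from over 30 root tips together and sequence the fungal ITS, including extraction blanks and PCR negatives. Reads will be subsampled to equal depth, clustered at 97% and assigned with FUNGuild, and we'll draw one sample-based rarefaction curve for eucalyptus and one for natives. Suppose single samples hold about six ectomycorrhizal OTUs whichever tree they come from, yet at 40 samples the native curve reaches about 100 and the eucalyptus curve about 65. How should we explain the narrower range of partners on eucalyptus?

A sample-based rarefaction curve rises according to how many fungi each sample holds and how much their identities change between samples. With about six OTUs per sample everywhere, the gap between 100 and 65 reflects greater turnover within the native set.

That set, however, combines oak and pine, while the other contains one host genus. Pooling would be harmless if oak and pine shared nearly all their fungi, but that is unlikely. Pines have specialists such as Suillus and Rhizopogon, oaks have their own associates, and even generalists differ in frequency between them. Equalising reads and sample numbers does not remove this extra turnover.

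The effect could account for your whole gap. Forty native samples contain about 20 from each host. As an illustration, if each host yielded 55 OTUs in 20 samples and they shared ten, the pool would reach 100. Eucalyptus, with 65 at 40 samples, might have roughly 45 to 50 at 20, leaving little difference per host.

Draw separate curves for eucalyptus, oak and pine, and compare them at 22 samples with confidence intervals, checking that they cover similar numbers of trees and similar areas. Also count the OTUs shared by oak and pine.

These curves do not yet establish a narrower partner range on eucalyptus, because they compare one host with two. Explanations such as incompatibility with local fungi become worth pursuing if eucalyptus falls below the native hosts taken individually.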